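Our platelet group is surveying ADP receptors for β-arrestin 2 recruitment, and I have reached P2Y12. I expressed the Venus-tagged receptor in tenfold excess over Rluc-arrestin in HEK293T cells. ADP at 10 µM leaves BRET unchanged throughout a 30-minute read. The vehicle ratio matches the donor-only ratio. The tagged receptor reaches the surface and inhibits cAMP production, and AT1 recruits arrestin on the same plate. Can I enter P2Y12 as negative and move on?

A BRET signal arises when donor-tagged arrestin comes within roughly ten nanometres of acceptor-tagged receptor, and a ligand response is the change from the resting signal. A flat trace can therefore mean either that arrestin was already there or that it never detectably arrived.

The first happens with a constitutively active receptor such as P2Y1 expressed in excess. It produces an elevated baseline that an inverse agonist lowers, and it calls for much less receptor DNA. Your vehicle ratio equals the donor-only ratio, so no basal signal is concealing a response. Diluting the receptor would have nothing to uncover.

Go ahead with the ordinary analysis. For each independent transfection, divide acceptor by donor emission and subtract the vehicle value from the ADP value. Report the mean and its confidence interval alongside the baseline, surface expression, cAMP and AT1 controls. Enter the result as no detectable β-arrestin 2 recruitment with these constructs in HEK293T cells. Keep that qualification, because the assay does not establish what native P2Y12 does in platelets.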